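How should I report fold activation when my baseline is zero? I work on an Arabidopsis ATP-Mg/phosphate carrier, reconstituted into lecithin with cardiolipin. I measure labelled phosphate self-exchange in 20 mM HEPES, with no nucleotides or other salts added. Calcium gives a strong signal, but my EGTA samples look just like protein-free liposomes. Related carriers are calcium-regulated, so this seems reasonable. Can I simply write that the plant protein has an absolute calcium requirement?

Not yet, because your zero may belong to the liposomes. Cardiolipin in such dilute buffer can need divalent cations to support uptake. Your carrier may well be regulated, but an unregulated one could give the same picture.

Remake the vesicles with 5 mM EGTA and around 3 mM ultrapure MgCl₂, and keep magnesium in your columns and washes. Compare 5 mM EGTA with and without roughly 6 mM CaCl₂, matching pH at 7.4 and free magnesium at about 1.5 mM. Allow for magnesium bound to EGTA in the calcium-free sample.

Most importantly, put a sensor-deleted construct through both buffers. It should transport equally in each. If it works only with calcium, increase magnesium until its calcium-free rate plateaus. Include a folded EF-hand mutant too, and quote activation, per incorporated protein, only if neither control responds.

Take extra care when you move to ATP. Magnesium is then part of the substrate, so match ATP-Mg as well as free magnesium. This approach was worked out on an aspartate carrier, which makes your own controls essential.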